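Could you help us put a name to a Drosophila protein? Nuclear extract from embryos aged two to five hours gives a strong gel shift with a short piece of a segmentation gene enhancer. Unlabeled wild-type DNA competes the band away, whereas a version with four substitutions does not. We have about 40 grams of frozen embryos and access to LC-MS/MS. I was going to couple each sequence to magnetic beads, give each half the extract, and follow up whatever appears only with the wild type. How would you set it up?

Most proteins recovered on DNA beads bind with little regard to sequence, and even a specific factor sticks somewhat to mutant DNA. Your two lists could therefore be very long, with the answer on both, where your filter would delete it. I would use an initial binding round to reduce the background and empty the control of your factor, then swap bead types.

1. Confirm which embryo age gives the strongest shift, and prefractionate that extract, for example on heparin. Otherwise general DNA binders may crowd your factor off the beads.
2. Match the salt to your gel-shift buffer and titrate poly(dI-dC). Try 15 µg/mL, remembering that cleaner fractions need less.
3. Make two wild-type and two mutant bead aliquots, all carrying equal DNA. Divide the fraction evenly into A and B.
4. Rotate A with mutant beads and B with wild-type beads for roughly an hour in the cold. **Keep the supernatants.**
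5. Verify by gel shift that A remains active and B has lost nearly all activity. If B still shifts well, use more beads or repeat the round on both.
6. **Move supernatant A to fresh wild-type beads and supernatant B to fresh mutant beads**, and incubate again.
7. Give these beads identical washes and elute with rising salt. You may need 1 M KCl. Only A should yield activity, so send its active fraction with the same fraction from B.

Many proteins may still be unique to A. Order them by spectral counts and distinct peptides, and keep strong hits that lack a known DNA-binding domain, as they could be subunits. Assay in vitro translated candidates individually and in combination for the native shift and competition pattern, then try supershifting the embryo complex with antibodies.

Experience with this design is limited, and good staging may account for some of its apparent benefit. Pilot it first, and abandon it if mutant beads substantially deplete your activity or the factor cannot last through both incubations.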